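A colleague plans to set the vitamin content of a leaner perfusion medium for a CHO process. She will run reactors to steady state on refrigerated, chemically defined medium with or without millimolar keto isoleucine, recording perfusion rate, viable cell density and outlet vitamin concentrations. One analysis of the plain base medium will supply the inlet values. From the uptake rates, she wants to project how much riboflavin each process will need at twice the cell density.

Subtracting each outlet concentration from the base medium's value is what nearly anyone would do, but it can inflate this projection. Keto isoleucine can remove much of the riboflavin from cold, cell-free CHO medium, probably by hastening its decomposition. With a shared inlet value, vitamin lost in the refrigerator gets booked as cellular demand, and the projection then doubles that error along with the cell density.

The essential revision is to assay each finished medium as it enters its reactor, using standard addition to allow for matrix effects. She should then calculate q = [D × (Cin − Cout) − L]/Xv. Here D is perfusion rate, Cin and Cout are that reactor's own inlet and outlet concentrations, and Xv is viable cell density. L is the concentration lost per unit time in the same medium under culture conditions without cells.

Projected cellular demand is q times the target density, with storage and vessel losses budgeted separately. The plan should go ahead once the separate inlet samples and cell-free incubations are added.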